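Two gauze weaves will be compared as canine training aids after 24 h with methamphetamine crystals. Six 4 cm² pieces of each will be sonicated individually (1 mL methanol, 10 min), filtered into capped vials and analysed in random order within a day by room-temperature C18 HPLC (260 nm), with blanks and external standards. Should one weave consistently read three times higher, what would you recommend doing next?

I would take the higher-reading weave forward as the preferred candidate, measure how it releases odour over its intended working life, and then run blinded trials with trained dogs, including the other weave and unexposed gauze.

The comparison supports a real, roughly threefold difference in extractable methamphetamine per unit area. For the wait before injection to explain it, one weave's extracts would have to lose two-thirds of their drug, or the other's two-thirds of their solvent. Methamphetamine is stable in methanol over a day at room temperature, adsorption from that solvent is slight at concentrations measurable by UV, and capped vials lose little to evaporation. Random injection order also spreads any small drift across both groups. Six individually extracted pieces per weave are ample for a consistent difference of this size.

The assay needs no change. Since dogs respond to what reaches the air, the useful next question is whether the greater loading gives a stronger or longer-lasting scent.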